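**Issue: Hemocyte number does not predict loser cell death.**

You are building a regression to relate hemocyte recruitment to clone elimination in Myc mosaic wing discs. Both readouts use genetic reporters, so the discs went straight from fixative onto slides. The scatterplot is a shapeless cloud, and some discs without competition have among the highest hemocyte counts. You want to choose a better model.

**Action:** Repair the count before refitting. Unwashed discs carry a variable load of loose hemocytes that can swamp recruitment. Mount fixed control and known recruiting discs after zero to five gently rotated 10-minute washes in PBS with 0.1% Tween-20. Pick the number, usually three or four, that leaves controls uniformly low while recruiting discs retain cells. Greater loss from controls is the signal, and harsh washing erases it by stripping both. Refit using fresh discs processed at that setting. Experience varies between labs, so verify the separation yourself.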